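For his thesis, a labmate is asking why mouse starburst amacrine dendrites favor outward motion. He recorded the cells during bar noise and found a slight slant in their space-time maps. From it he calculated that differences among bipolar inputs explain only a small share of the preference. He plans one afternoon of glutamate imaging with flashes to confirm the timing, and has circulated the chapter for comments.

Make imaging the core of the chapter, and use it to map each bipolar terminal spatially as well as temporally. The slant reflects kinetics, so it cannot cap the inputs' total contribution. Terminals with the same time course can create almost as strong a preference through field size, orientation or surround. Whole-cell recording pools those differences away, and flashes will not recover them.

Present 20 µm black and white noise bars across the dendrite's axis, then at additional angles. Keep regions to single terminals so that widths are not inflated. Extract kinetics from each center, width from the profile at peak response, and surround from the flanks. Test each against distance along the dendrite, with cells nested in animals. Fields that widen toward the tip could favor outward motion, even though their motion responses last longer there.

Because the case for spatial mechanisms is computational, verify that the fitted inputs, added together, predict fresh motion responses. Then recalculate each property's share by equalizing it across terminals. Inhibitory contributions will remain open.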